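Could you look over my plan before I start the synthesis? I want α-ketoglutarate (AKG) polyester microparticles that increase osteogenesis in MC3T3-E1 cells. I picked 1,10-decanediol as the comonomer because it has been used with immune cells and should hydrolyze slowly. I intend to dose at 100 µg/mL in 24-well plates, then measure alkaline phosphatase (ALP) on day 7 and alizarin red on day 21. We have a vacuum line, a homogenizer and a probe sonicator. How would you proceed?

What stands out is that you are giving a decanediol polymer to pre-osteoblasts, which readily engulf these particles and receive one diol with every AKG. Expect it to suppress ALP, and to heighten cytokine expression in stimulated macrophages. Switch to 1,8-octanediol, whose particles promote differentiation and leave those cytokines largely alone. How well your cells tolerate the diol matters more than slow hydrolysis.

1. Melt equal masses of AKG and octanediol, which are equimolar. Stir for 36 hours at 120 °C under vacuum, without catalyst, aiming for 11–12 kDa.
2. For greater activity, make a second batch containing 6 kDa polyethylene glycol (PEG) at the same mass as AKG. Use the proton NMR peak near 3.65 ppm to check for roughly 13% by weight. Excess PEG makes the polymer dissolve in water.
3. Precipitate the plain polymer from dichloromethane into methanol, and the copolymer from methanol into water.
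4. Emulsify 50 mg in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol. Homogenize for particles near 1 µm, or sonicate for two minutes for roughly tenfold smaller, generally more potent ones. Evaporate the solvent and wash.
5. Titrate large particles around 60 µg per well and small ones around 20–30 µg.
6. Require ALP and mineral above untreated, diol-only and size-matched PLGA controls. Check macrophages with and without lipopolysaccharide.

Please do not keep decanediol on the strength of a free-diol test. Maximum diol in mM is the dose in µg/mL divided by 284 for decanediol or 256 for octanediol. Your dose gives 0.35 mM, below the roughly 1 mM at which free decanediol slows growth, yet uptake may concentrate it inside cells.

This advice rests on limited culture evidence for two diols, so confirm it in your cells. Measure AKG release too, since faster release from smaller or PEG-containing particles is only inferred.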